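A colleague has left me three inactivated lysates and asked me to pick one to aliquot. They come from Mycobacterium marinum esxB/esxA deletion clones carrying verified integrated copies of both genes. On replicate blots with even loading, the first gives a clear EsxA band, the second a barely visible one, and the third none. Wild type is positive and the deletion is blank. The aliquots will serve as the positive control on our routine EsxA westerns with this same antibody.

I should choose the lysate with the clear, reproducible band, which is the first one. Its band is absent from the deletion, and even loading makes the comparison fair.

I would hesitate to rank by intensity if I were choosing live clones for an intracellular growth assay. Growth appears to need so little EsxA that a correct clone can perform like wild type with no visible band. These aliquots, however, are going onto westerns with the antibody we have already used. Being detectable is their whole job, and the blots measured exactly that. The third lysate could never tell me whether a transfer had worked, and the second could disappear with ordinary variation between runs.

I will run a short dilution series of the first lysate, choose a load that gives a clear but unsaturated signal, and freeze single-use portions. Deletion lysate will remain our negative control. The labels will give the source clone, the antibody lot, and the volume to load, and my note will say that I selected this material for its blot signal.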